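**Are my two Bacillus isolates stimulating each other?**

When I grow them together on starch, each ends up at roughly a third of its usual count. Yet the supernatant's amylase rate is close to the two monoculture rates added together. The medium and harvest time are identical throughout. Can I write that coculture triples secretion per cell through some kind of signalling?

**Best answer:** You can't conclude that yet. Amylase activity can flatten out as density rises, so a third as many cells might make almost as much without any partner. Dividing by counts would then manufacture your stimulation.

Grow each isolate by itself to several final densities spanning both counts, keeping starch and timing constant. Plot rate against density, read each curve at its coculture count, and add the two values. Only an excess over that total, beyond error, suggests increased secretion. Show the plain monoculture sum too, since matching it is exactly what two isolates on their plateaus would do.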